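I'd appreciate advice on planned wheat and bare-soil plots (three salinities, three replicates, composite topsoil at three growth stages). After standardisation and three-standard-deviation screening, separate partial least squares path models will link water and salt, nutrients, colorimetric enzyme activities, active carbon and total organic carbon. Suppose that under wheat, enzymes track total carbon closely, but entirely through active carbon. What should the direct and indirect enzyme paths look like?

Routine soil assays work best in non-saline soil, so I would first consider whether salt could manufacture the relationship. Chloride reads as carbon in dichromate oxidation, if that is your method, but 2 g/kg adds only roughly 0.2 g/kg of apparent carbon. That is small against typical topsoil values, and it would generally oppose a pattern in which salt lowers both enzymes and carbon.

Path modelling also relies on independent observations, whereas your 27 wheat samples come from nine plots. Could a few odd patches create the link? Compositing averages out patchiness and screening removes gross extremes, so a close relationship is unlikely to arise that way alone. The coefficients will be imprecise, however, and resampling should keep each plot's three dates together.

Finally, the method grew up around constructs measured by several indicators, and it treats their combined score as accurate. Any active carbon that your score misses can be credited to enzymes. As a rough illustration, with two true links of 0.9 and 5% error variance in the active carbon score, a true direct path of zero appears as about 0.18. The indirect path still dominates at about 0.63, but it is worth using several well-measured active fractions.

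Under your supposition, expect strong positive paths from enzymes to active carbon and from active carbon to total carbon. Their product, the indirect effect, should carry most or all of the total enzyme effect, while the direct path should be near zero or modestly positive, probably with an interval spanning zero. Report direct, indirect and total effects together, since a small direct path does not make enzymes unimportant. Describe the pattern as consistent with mediation, because active carbon is part of total carbon and also feeds enzyme producers, so the model cannot establish the arrows' direction.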